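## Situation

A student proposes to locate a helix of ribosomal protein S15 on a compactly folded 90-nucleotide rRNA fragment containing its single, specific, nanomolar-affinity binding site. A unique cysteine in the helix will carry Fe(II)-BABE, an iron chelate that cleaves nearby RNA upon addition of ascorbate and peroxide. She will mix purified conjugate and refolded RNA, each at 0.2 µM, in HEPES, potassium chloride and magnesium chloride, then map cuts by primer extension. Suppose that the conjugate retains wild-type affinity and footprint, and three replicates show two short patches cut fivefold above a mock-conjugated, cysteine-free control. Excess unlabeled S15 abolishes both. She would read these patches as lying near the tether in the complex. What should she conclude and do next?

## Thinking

The reading depends on whether the cuts come from iron tethered to the protein bound to that same RNA, so consider how else they could arise.

Unbound conjugate also generates radicals. However, a dissociation constant of a few nanomolar leaves only a few tens of nanomolar free, and molecules at 0.2 µM are roughly 200 nm apart. Hydroxyl radicals are consumed over far shorter distances, particularly in HEPES, which scavenges them. Free conjugate or neighbouring complexes should therefore give faint, widespread damage at most. A second binding site is also a poor explanation, given one specific site, a normal footprint and so little spare protein.

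The chelate is bulky and could displace the protein, but wild-type affinity and footprint argue against that. Stray iron could occupy magnesium pockets in the RNA, and reverse transcriptase can stop at structure or existing nicks. Yet the mock-conjugated control shares the RNA, buffer and handling, and the patches stand reproducibly fivefold above it. That comparison also accounts for reagent attached somewhere other than the cysteine.

Excess S15 is itself a radical scavenger, so could the competition be misleading? At ordinary competitor concentrations it adds little scavenging beside millimolar buffer, and it could hardly intercept radicals made right beside their target. Displacement from the specific site is much the simpler explanation.

What remains is the resolution of the method. The tether is flexible and the radicals travel a little, so, from general knowledge of this reagent, strong cuts fall within roughly 10 to 25 Å of the cysteine. That covers a fair part of a small RNA, but two short patches are still informative, and are just what adjacent strands in a compact fold could produce. Uncut regions may be either distant or shielded.

I am confident that her reading is sound. She should conclude that both patches lie near the tether in the specific complex and go ahead with placing that part of the helix, using them as loose distance restraints. No further control is needed.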